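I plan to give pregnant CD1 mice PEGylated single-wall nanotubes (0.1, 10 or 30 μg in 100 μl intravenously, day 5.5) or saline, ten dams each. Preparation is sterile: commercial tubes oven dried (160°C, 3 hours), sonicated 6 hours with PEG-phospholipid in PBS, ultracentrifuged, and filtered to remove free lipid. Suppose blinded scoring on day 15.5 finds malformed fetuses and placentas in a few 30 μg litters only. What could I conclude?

My first thought is endotoxin, since it harms pregnancies and 160°C won't reliably destroy it all. But mice typically need very roughly a microgram for that, which would be about 3% of your top dose by mass. Baked tubes handled sterilely should carry traces far below this, so it's an unlikely explanation. Scoring was blind, and the defects appear only at the highest dose, which points to the tubes. The litter is your unit, though, and a few out of ten gives an imprecise rate that may not differ significantly from saline. I'd conclude that these PEGylated nanotubes probably cause occasional fetal and placental malformations at 30 μg, with none detected at 10 μg or below.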